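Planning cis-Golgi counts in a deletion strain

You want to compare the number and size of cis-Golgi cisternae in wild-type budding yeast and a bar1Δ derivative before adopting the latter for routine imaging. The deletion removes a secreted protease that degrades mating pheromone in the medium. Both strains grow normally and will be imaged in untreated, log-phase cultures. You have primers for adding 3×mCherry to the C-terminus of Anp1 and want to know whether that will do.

Use Anp1 as planned. This mannosyltransferase subunit becomes a poor marker when a mutation impairs glycosylation, wall assembly or Golgi recycling. Such mutants can grow normally yet fail to tolerate the tag, or lose Anp1 from cisternae that are still present, so they need a marker outside the affected pathway. Bar1, however, is only cargo passing through the Golgi and has no role in those processes. Tag both strains, verify the integrations, image them with identical settings, and read the puncta as cis cisternae in the usual way.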